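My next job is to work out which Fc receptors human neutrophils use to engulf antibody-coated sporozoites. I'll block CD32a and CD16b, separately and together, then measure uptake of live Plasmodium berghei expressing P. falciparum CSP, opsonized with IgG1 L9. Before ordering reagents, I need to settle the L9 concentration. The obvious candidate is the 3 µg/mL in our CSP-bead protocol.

I shouldn't inherit that dose, because excess antibody might mask partial blockade. Beads are useful for ranking antibodies, but their uptake largely vanishes below 100 ng/mL, while L9 gives robust uptake at 5 ng/mL when these sporozoites are spun onto neutrophils. I'll begin there and confirm a clear margin over Fc-silent L9 N297G. That dose isn't necessarily below saturation, so I'll titrate from 125 to 0.04 ng/mL, plus 1 µg/mL. Then I'll test the blockers on the rising part of the parasite curve.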